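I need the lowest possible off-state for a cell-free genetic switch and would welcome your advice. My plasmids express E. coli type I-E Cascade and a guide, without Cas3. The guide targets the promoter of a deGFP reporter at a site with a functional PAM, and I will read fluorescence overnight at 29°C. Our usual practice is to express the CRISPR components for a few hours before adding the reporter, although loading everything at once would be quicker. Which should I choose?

Follow your usual practice and express Cascade first. The case in which a head start can hide repression involves type III-A Csm, specifically Ligilactobacillus salivarius complexes assayed in extract without Csm6. Your effector is type I-E Cascade, which binds DNA and blocks transcription, and pre-expression can strengthen its repression. At a functional PAM, it can bring expression from roughly a quarter of the control level down to undetectable, although your switch may not reach that floor.

1. Prepare reactions for your targeting guide, a nontargeting guide and a target with a poor PAM. The last matters because pre-expression can produce some repression even there. Include a mix-only blank, use one lot of mix, and run triplicates.

2. Add the Cascade and guide plasmids at your normal concentrations, along with any polymerase plasmid or inducer that their promoters require. Leave room in the volume for the reporter.

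3. Incubate at 29°C for your usual period, such as three hours. Give the controls exactly the same wait.

4. Add an equal concentration of reporter to every reaction except the blank, mix gently, and follow fluorescence for 16 hours at 29°C.

5. Inspect the raw nontargeting signal. A dark targeting well is informative only if the mix can still make deGFP. If the control has collapsed, first try a shorter incubation or fresh mix.

6. Calculate the off-state as (targeting − blank)/(nontargeting − blank). If the targeting wells cannot be distinguished from the blank, report expression as below detection.

7. Make the same calculation for the poor-PAM target and report it alongside. Any repression there matters if other parts of your circuit carry a similar site.

If the nontargeting wells stay bright and the poor-PAM repression is tolerable for your circuit, keep pre-expression as the standard schedule for the switch.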